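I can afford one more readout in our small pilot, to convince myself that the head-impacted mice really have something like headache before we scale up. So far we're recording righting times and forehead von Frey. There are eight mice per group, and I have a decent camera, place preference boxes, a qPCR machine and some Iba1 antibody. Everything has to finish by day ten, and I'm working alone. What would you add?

I'd add grimace scoring with your camera. It captures spontaneous pain, which von Frey misses, and takes little time when you're working alone.

Habituate the mice to small cubicles twice, then film for 20 to 30 minutes at baseline and on days 1, 3 and 5 after the last impact, always before von Frey. Grimace can fade early, so don't skip day 1. Give shams identical anesthesia, leave the room while recording, and have a colleague code the filenames. Score ten frames per session, excluding sleep and grooming, and average them per mouse. Check your lighting first, especially with black mice.

If scores rise alongside lower forehead thresholds, I'd be encouraged to scale up. Reversal by sumatriptan, around 0.6 mg/kg intraperitoneally, would make headache more convincing, if your protocol covers it. A flat result with eight per group wouldn't rule it out.

If you can't get clear faces, adapt the boxes for light aversion, comparing time in the dark under dim and bright light to help separate photophobia from anxiety. Place preference for pain relief is attractive but too noisy and laborious for this pilot. Iba1 and qPCR can't tell you whether the mice hurt, and both glial activation and delayed righting can occur without facial sensitivity. Just bank the tissue around day seven, including the trigeminal ganglia, where qPCR for the injury marker Egr1 could later support trigeminal involvement.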